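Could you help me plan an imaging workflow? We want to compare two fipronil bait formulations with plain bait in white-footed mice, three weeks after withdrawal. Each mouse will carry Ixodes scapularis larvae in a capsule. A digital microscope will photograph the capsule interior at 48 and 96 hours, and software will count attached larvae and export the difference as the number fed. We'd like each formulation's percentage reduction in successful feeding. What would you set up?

I'd put a water moat under each mouse and take the feeding result from what drops into it. The difference between two attachment counts has the same weakness whether a person or a camera supplies them. With partial protection, it overlooks proportionally more successful feeders on treated animals, making efficacy about 10 to 15 points too high. Both formulations could score 100% while letting ticks through.

Use about ten individually housed mice per arm, with 40 larvae apiece. Pick replete larvae out of every moat morning and evening through 96 hours, carrying on wherever live ones are still feeding. Log them by mouse, so you can see whether a formulation's failures all trace to one animal.

Keep the photographs for showing whether visible larvae attach, swell or die in place, but delete the "number fed" column from the export. Then compare the formulations on 100 × (C − T) / C, with C the mean replete count per plain-bait mouse and T the mean for the formulation in question.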